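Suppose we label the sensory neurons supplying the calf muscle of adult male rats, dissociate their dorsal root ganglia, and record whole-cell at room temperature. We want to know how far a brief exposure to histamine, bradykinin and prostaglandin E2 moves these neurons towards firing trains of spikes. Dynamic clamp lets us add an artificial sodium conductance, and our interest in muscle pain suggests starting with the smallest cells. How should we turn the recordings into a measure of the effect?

Begin with what produces each number. A transiently spiking neuron fires briefly during a sustained step and then stops. Adding enough sodium conductance can make it fire repetitively, so the amount needed measures its distance from that state. Dividing by capacitance allows for membrane area:

g* = minimum added conductance for repetitive spiking / cell capacitance.

The signal is the fall in g*, and its size depends heavily on the cells chosen. These mediators lower g* by roughly half to two-thirds in medium–large neurons, but by a third or less in small ones, where the change is easily missed. Small cells start nearer to repetitive spiking, and both classes finish at a similar g*. Having less room to move might explain their weaker shift, but this is untested, and larger cell types may simply be more strongly affected.

The procedure follows from these facts.

1. Choose transiently spiking neurons above 30 µm. Allow for losing about 40%, which will not fire repetitively at any tolerable conductance. Keep any small cells in a separate analysis.
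2. Bring the membrane to −65 mV with steady current. Use 0.5 s steps to locate rheobase, the least current that evokes a spike, to within 50 pA.
3. Increase a virtual NaV1.3-like conductance until a 2 s step at rheobase gives more than three spikes, and calculate g*.
4. Apply the three mediators at 10 µM each. Because they can change both voltage and rheobase, restore −65 mV and find rheobase afresh before repeating step 3 in the same cell.
5. Calculate Δg* = baseline g* − exposed g*. A cell that now fires repetitively unaided has an exposed g* of zero and stays in. Subtraction handles that value, whereas a logarithm or a baseline-to-exposed ratio cannot.

The larger cells are putative A-fibre neurons, so a question specifically about C-fibre nociceptors would need small ones. Ours concerns muscle afferents generally, so we record above 30 µm.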